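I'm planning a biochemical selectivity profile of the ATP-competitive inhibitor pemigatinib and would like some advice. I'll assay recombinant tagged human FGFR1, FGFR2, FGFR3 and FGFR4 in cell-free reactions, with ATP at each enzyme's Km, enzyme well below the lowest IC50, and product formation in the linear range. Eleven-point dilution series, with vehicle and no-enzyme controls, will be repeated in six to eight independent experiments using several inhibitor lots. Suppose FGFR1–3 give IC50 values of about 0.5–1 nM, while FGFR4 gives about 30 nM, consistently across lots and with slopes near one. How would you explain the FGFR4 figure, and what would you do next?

With ATP at each enzyme's Km, a competitive inhibitor's IC50 is about twice its Ki, so the four values are directly comparable. They imply a Ki of roughly 15 nM for FGFR4 and 0.25–0.5 nM for FGFR1–3. Low enzyme concentrations exclude a titration limit, while slopes near one and agreement across lots argue against aggregation or a bad batch.

Could the tags or cell-free format create the gap? That would require a distortion of 30- to 60-fold peculiar to FGFR4. All four enzymes share the format, and the drug binds within the folded ATP pocket, which a terminal tag is unlikely to reshape in an active kinase. There is also a natural explanation: FGFR4 is the most divergent family member, with differences around that pocket, including a hinge cysteine where FGFR1–3 have tyrosine. Your data do not identify the responsible residues, but weaker binding is entirely plausible. Absolute potencies may shift at cellular ATP concentrations, which does not undermine a biochemical selectivity measurement.

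I would read the FGFR4 figure as real, lower affinity and report pemigatinib as roughly 30- to 60-fold selective for FGFR1–3 over FGFR4, giving geometric mean IC50 values, confidence intervals and ATP concentrations. It needs no troubleshooting. Next, extend the profile to a broad kinase panel, then use cellular receptor phosphorylation assays to establish the concentration window that inhibits FGFR1–3 while sparing FGFR4.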